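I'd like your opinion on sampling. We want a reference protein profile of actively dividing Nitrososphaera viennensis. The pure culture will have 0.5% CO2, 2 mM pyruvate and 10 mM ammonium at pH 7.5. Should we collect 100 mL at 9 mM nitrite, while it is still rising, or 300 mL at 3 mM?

You're treating activity as proof of growth in a medium loaded with fuel. The two can part company when a supporting ingredient runs low. Stretched mouse muscle in simple buffer, for example, signals for growth without detectably making extra protein, possibly because nutrients are lacking.

Nitrite is your misleading signal. In this recipe, cell numbers flatten at around 6 mM while oxidation continues, so the late sample would describe stalled cells as dividing ones.

The probable cause is depletion of pyruvate, which scavenges peroxide and must be scaled with ammonium despite not being the carbon source. Take the 300 mL early sample. If you ever need the later one, supply 5 mM pyruvate, half the molar ammonium, and confirm that counts are still climbing.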